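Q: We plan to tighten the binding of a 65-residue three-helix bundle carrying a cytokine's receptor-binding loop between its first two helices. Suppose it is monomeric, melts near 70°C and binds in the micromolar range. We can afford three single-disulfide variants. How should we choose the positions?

Best answer: Your evidence of quality concerns folding, one step short of function. Early milestones overstate success when later steps can fail. In hot conditions, many mosquitoes with malaria cysts in the gut never become infectious.

Likewise, your helices may be folded yet misaligned. Assuming that the scaffold is finished could cost you the best variant.

A scaffold-only disulfide far from the motif can improve affinity more than tenfold and beat nearby ones, even at your melting temperature, probably by repositioning the helices. The evidence is thin, so spread your choices. Join the far ends of helices one and two, put another pair near the graft junctions, and tie the loop to helix three. Seek Cβ separations of 3.5–4.5 Å, spare the receptor contacts, and measure every variant's binding beside the parent's.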